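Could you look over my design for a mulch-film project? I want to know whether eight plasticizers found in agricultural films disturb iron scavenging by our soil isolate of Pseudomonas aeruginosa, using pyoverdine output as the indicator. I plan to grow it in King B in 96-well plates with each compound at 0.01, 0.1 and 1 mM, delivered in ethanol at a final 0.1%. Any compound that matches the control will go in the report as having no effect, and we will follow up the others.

Add a flask stage before you dismiss anything. In at least one strain of this species, there are plasticizers that leave pyoverdine unchanged in King B microplates but reduce it by around 20–80% at 1 mM in M9 succinate flasks. Whether your isolate does the same is an open question, and your present design cannot answer it.

1. Run the plate screen, recording unchanged treatments as "negative in King B plates".
2. Retest each of those at 1 mM in M9 succinate, using 5 mL in a shaken 50 mL Erlenmeyer flask. Change the vessel as well as the medium, since M9 succinate in wells seems to miss the effect too.
3. Include 0.1% ethanol controls and 1 mM TXIB, a plasticizer known to act in flasks. If all eight compounds need retesting, triplicates come to 30 culture flasks.
4. Incubate cell-free blanks of each compound alongside them.
5. Harvest the cultures together. Measure A580 on the whole culture and A405 on its supernatant, correct for the blanks, and calculate A405/A580. Divide each treated value by the ethanol control value.
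6. Look at the two absorbances individually before accepting a decrease. Oily droplets could inflate A580 and lower the ratio without any loss of pigment. Distrust A580 wherever cells have clumped.

Some compounds may well stay negative, as several plasticizers do in flasks. For those, report no detectable effect on pyoverdine at 1 mM in shaken M9 succinate flasks. A positive at 1 mM does not establish activity at your two lower doses, so give it a flask dilution series before discussing soil exposure.

Reserve shaker space for the 30 cultures and their blanks, and choose your follow-up compounds after that run.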